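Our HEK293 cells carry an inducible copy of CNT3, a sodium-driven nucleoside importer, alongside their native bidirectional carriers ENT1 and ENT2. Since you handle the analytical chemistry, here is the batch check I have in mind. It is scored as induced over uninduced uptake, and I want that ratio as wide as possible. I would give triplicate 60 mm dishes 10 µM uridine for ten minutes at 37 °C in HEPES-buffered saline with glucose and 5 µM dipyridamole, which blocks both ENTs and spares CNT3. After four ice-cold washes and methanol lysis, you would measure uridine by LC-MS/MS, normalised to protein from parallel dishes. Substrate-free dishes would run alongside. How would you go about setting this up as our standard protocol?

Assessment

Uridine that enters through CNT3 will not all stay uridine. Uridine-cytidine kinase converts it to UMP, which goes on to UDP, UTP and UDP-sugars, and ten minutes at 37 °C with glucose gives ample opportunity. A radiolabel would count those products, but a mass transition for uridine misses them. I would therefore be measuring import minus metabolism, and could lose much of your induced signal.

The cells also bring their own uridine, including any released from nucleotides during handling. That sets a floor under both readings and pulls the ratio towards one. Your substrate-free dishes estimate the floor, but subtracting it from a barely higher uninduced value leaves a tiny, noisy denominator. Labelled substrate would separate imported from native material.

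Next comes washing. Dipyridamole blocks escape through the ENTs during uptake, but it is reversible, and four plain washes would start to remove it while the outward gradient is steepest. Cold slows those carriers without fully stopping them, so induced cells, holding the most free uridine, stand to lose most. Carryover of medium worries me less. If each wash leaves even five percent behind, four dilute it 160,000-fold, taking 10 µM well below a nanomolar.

If the blocker holds uridine inside induced cells, however, what does it hold inside the controls? Native uridine, and anything imported by leaky CNT3, would lose the same escape route. Less would enter through the ENTs too, so the net effect on your denominator is open.

A small amount of experimental data points to the outcome, which these details could not predict. With unlabelled uridine, dipyridamole usually increases the control reading so much that the ratio drops to around half. Trapping may be why, though that is untested. Blocking ENT1 alone with NBMPR avoids the penalty, and free uridine then gives ample contrast despite metabolism, so isotopes are unnecessary for a batch check.

I would set this up with 50 nM NBMPR and your ten-minute exposure, scoring it as free uridine accumulation. Before making it standard, test it beside dipyridamole and inhibitor-free buffer in both induction states, with separate blanks, and retain the best reproducible ratio. Keep the cold washes quick and consistently timed to limit escape. I am reasonably sure this will outperform the dipyridamole version.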